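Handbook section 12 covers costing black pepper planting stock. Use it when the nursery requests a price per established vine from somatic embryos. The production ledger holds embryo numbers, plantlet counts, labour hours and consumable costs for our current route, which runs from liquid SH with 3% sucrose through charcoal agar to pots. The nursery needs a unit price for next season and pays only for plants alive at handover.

1. Settle the conversion sugar before pricing. Sucrose produces weak taproots and can cost about half the plantlets at hardening, so pricing from flask counts could recover only half your spending.
2. Convert in hormone-free liquid SH, pH 5.8, with 30 g/L glucose replacing sucrose entirely, because glucose builds roots that withstand potting. Retain 10 g/L sucrose for multiplication, which 3% glucose inhibits.
3. Shake for about 30 days at 25°C under 16-hour days, changing the medium halfway to replenish nutrients.
4. Pot well-rooted plantlets directly in 1:1 sand and potting soil, and bag them for 15 days to limit drying. Budget charcoal agar only for weak specimens, since the rest do not need it.
5. Verify the benefit with at least three flasks per sugar, noting root thickness, branching and glassiness. Harden them where the order will be grown, because the supporting evidence is limited to one laboratory's controlled room.
6. Calculate unit cost as total batch cost ÷ (embryos × conversion fraction × survival fraction), so that every loss is paid for.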